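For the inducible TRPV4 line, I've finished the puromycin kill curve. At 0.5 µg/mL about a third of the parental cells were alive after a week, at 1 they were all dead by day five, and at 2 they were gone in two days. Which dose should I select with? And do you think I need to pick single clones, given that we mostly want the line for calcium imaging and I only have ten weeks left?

Use 1 µg/mL, the lowest dose that killed everything within a week, and go with a pool. Cloning and screening would take five or six of your ten weeks, and imaging lets you assess cells individually anyway.

Start selection about 48 hours after transfection or transduction, at a density similar to your kill curve. Replace the medium every two to three days, and continue until a parallel parental dish is dead and the survivors are growing well. That usually takes about a week with lentivirus, or two to three with plasmids. Maintain at 0.5 to 1 µg/mL and freeze vials early.

Assuming doxycycline induction, try 10, 100 and 1,000 ng/mL for 16 to 24 hours, and take the lowest dose giving a clear response to 10 to 100 nM GSK1016790A. Include uninduced cells, confirm block with about 1 µM HC-067047, and finish runs with ionomycin. Use tetracycline-free serum, because leaky TRPV4 expression can overload cells with calcium and gradually cost you the best expressers.

Clones are worth having only if few cells respond or the response fades with passage. As cheap insurance, seed one or two 96-well plates at 0.5 cells per well after selection, and screen them only if the pool disappoints.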